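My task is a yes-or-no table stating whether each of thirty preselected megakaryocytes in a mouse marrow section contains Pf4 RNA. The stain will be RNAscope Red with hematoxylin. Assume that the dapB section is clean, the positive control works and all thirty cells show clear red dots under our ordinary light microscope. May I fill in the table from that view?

Yes, you may. Brightfield becomes misleading in marrow when cells with hard-to-see signal are called negative, which can make a widespread transcript seem restricted to strong expressers. Such apparent negatives need a look through a TRITC filter, where the red product fluoresces. In your case, every cell of interest already has clear dots against a clean control, and you need only a yes or no, so fluorescence has no negative call to overturn. Save brightfield photographs of the cells and controls, and record all thirty as positive.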